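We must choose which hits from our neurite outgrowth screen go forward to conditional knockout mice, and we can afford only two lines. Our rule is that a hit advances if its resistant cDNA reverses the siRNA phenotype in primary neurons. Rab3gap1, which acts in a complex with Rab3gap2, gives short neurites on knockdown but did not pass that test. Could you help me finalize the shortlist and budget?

Retest Rab3gap1 with Rab3gap2 co-expressed before you cut it. An added subunit may need more partner than the neuron has available, even when that partner's gene is untouched. Your rule could therefore reject a real hit as off-target.

Measure neurites after knockdown with empty vector, resistant Rab3gap1, Rab3gap2, or both, and include non-targeting controls. If only the combination brings length back toward control, return Rab3gap1 to the candidates. Whether this complex needs co-expression is uncertain, but finding out costs far less than a mouse line. Settle the budget afterwards.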